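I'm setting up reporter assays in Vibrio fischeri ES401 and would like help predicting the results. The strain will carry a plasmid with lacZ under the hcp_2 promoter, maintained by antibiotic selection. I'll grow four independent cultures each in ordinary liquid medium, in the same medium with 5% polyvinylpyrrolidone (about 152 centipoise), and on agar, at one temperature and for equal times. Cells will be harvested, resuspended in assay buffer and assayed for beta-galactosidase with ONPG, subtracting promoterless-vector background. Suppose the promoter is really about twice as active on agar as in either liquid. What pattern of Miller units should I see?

Miller units divide activity by optical density, so comparing plates with liquids depends on the cells being measured in the same way. Could polymer or surface growth shift the reading independently of the promoter? You harvest and resuspend everything in assay buffer, so little polyvinylpyrrolidone remains, and ONPG hydrolysis occurs under the same conditions throughout. Read OD600 on those well-mixed suspensions. Cell size and plasmid copy number can vary somewhat with growth conditions, but with the same strain, selection, temperature and duration, there is no particular reason to expect a shift large enough to erase a twofold difference. The promoterless vector also removes each condition's background.

You should therefore see roughly 1:1:2 for ordinary liquid, viscous liquid and agar. If ordinary liquid gave 500 corrected Miller units, for illustration, viscous liquid would give about 500 and agar about 1,000. With typical replicate scatter of roughly 10 to 20%, four cultures should show the two liquids overlapping and the agar values clearly above them.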